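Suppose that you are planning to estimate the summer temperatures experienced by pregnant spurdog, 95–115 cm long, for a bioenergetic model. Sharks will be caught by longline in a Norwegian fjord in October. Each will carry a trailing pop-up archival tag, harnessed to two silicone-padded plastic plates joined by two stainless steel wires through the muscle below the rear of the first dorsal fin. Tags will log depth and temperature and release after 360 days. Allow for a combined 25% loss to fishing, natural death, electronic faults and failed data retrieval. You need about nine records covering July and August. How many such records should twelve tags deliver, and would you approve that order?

The stated allowance gives 12 × 0.75 = 9 records. Even on those terms, independent losses leave only about a 65% chance of obtaining at least nine. Moreover, the allowance covers fishing, death, electronics and retrieval, but omits a working tag coming off a living shark. To record through August, an October attachment must hold for ten to eleven months.

That is demanding for this harness. A spurdog of about a metre is a small carrier for a buoyant, trailing tag, which tugs on the wires with every tailbeat. Stainless steel resists breakage and silicone reduces abrasion beneath the plates, but neither prevents thin, repeatedly loaded wires from migrating through living muscle. Fouling can add further drag. Shedding should therefore become more likely with time, and the required months fall near the end of the deployment. A tag shed in April may transmit perfectly and still supply no summer temperatures.

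The expected yield is thus nine multiplied by the fraction of attachments lasting through August. That fraction is not given. Purely for illustration, 75% retention yields about seven records, and 50% yields four or five. Buying more tags would compensate only if retention were roughly known, and would subject more animals to prolonged wounds.

October tagging also weakens the link to pregnancy. Gestation lasts nearly two years, so females in early pregnancy should still be carrying the next summer, but those near term will already have pupped.

Tagging in late spring would cut the required attachment time to three or four months. With a guessed 90% retention over that period and the original loss allowance, sixteen tags would give about eleven records. This depends on pregnant females being catchable then, which the October plan does not establish.

Twelve October tags should be expected to deliver fewer than nine summer records, possibly far fewer, and the risk of a shortfall is too high to approve the order. Deploy about sixteen in late spring instead, confirming pregnancy by ultrasound at capture.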